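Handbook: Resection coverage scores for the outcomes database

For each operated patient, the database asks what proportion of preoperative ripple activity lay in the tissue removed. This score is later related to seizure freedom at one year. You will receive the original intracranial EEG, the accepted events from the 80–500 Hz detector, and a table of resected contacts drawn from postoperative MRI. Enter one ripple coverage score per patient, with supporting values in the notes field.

The score depends on which events count as ripples. Short bursts peaking below 80 Hz spill into the detection band and pass spike screening. They can account for something like a fifth of events, and shift the score if distributed differently from ripples.

1. Reopen the original EEG and take one second around every detection, since band-passed copies disguise slower bursts.
2. Handle line noise, then obtain Stockwell power at the event's envelope maximum. Find a distinct peak over 60–500 Hz, so that frequencies beneath the filter edge can appear.
3. Sort events into gamma (<80 Hz), ripples (80 to <250 Hz) and fast ripples (250–500 Hz). Record the gamma fraction, because it varies with patient and detector.
4. Divide the summed ripple rates on resected contacts by the summed ripple rates on all contacts. Using rates allows for unequal recording times.
5. Put the equivalent gamma, fast ripple and pooled scores in the notes. Gamma may also indicate epileptic tissue, and dropping it has not been shown to improve localization. Separating it ensures that the ripple score describes ripples.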